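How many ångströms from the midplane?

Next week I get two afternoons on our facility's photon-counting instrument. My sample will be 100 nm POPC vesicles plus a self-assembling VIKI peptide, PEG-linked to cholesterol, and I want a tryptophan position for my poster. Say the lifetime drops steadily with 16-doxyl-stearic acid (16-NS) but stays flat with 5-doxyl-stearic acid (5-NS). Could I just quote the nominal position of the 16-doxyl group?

No. Your kind of conjugate gives exactly that response in POPC with its tryptophan still at least partly in contact with water. The effect requires the lipid tag. One possibility is that 16-NS gets into peptide aggregates, but you should withhold the distance whatever the cause.

Book a steady-state fluorometer too. The key experiment uses acrylamide, since it has trouble reaching residues inside a bilayer. Add it stepwise to 5 μM peptide with and without 0.5 mM POPC, and repeat with untagged peptide. Excite at 290 nm. The slope of I0/I against acrylamide concentration is Ksv.

Also compare spectral centers of mass with and without 2 mM POPC, using 10 μM peptide in 2 μM dodecyl maltoside. Burial usually shifts emission blue.

For binding, titrate peptide into vesicles stained with di-8-ANEPPS, controlling for solvent and free cholesterol. Watch for the 455/525 nm excitation ratio to drop at 670 nm emission.

Expect that drop, a red shift and little loss of Ksv. Your poster should then say, "Binds POPC, with tryptophan at least partly water-exposed."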